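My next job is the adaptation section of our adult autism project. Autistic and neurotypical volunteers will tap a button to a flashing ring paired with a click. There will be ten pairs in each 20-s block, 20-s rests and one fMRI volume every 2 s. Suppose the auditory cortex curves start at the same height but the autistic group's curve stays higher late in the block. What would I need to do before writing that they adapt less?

I would have two candidate explanations, and they can coexist. Neural responses might diminish less with repetition. Alternatively, each event might leave a weaker undershoot. In a linear model, undershoots subtract from later responses while mostly missing the first peak, so weakening them gives this very pattern without adaptation. It seems likely that some real gaps owe something to that. Neither a decline score nor one GLM coefficient per block separates the two.

1. I will express each person's signal as percent change from the mean at −4, −2 and 0 s relative to block onset.

2. I will average 4–6 s for the transient, 12–20 s for the sustained response and 26–30 s for the offset, after confirming those windows with both groups pooled.

3. I will put a confidence interval on each group difference. A wide interval that includes zero will not persuade me that the groups are alike.

4. If offsets differ, I will select subgroups with matching offsets and repeat the sustained comparison. That is my best opening move, though it may not cleanly separate the explanations. A surviving gap would favor at least some altered adaptation over undershoot alone.

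5. If the gap shrinks, undershoot becomes a stronger candidate, with adaptation still in contention. Before crediting it, I will measure widely spaced single events, sum their undershoot differences at our stimulus times and see whether they predict the gap.

6. To explore our timing, I can simulate an event of 1.0 for 1 s, followed by 3 s at −0.20 for one group or −0.14 for the other. I will convolve it with a single-gamma filter peaking at 5 s, then with our stimulus train. That tells me whether undershoot could open a gap, but not its share of ours.

I will report all three windows. I will write that reduced adaptation is likely only if transients are comparable and either the offsets are too or the gap outlasts matching.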